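When part of a model is held in the wrong shape, the adjustable parts bend to compensate. NMR analysis of fat illustrates this. Given one decay curve per crystal form, the fit reports α crystals that X-ray diffraction cannot find, probably because the α term collects signal that another curve fails to describe.

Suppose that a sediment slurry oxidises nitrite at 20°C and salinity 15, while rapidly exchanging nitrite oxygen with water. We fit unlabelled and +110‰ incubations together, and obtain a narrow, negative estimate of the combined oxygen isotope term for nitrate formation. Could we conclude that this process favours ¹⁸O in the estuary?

Match the parts:

- The rigid decay curve is the exchange equation.
- The leftover signal is any exchange that it misses.
- The false α fraction is a shift in the fitted isotope term.

The negative sign could therefore come from the labelling. In marine anammox this term can cross from positive to negative as the water gets heavier, probably through missed exchange. Whether sediment does so is untested, and a narrow interval cannot tell you.

Even a well-constrained combined term must prove independent of the label before pooling. Run triplicates in unlabelled, +25, +55 and +110‰ water, fit them individually with either sign allowed, and look for a trend. If one appears, favour the near-natural value for the estuary and report the whole range.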